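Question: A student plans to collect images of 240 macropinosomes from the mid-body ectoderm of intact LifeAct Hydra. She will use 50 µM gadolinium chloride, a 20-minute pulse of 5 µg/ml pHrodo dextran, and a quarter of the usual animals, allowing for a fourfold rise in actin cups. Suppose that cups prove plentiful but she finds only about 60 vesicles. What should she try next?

Model answer: Her allowance treats entry into a process as equivalent to completing it. An early readout cannot register failure at a later, more demanding stage, and so tends to exaggerate success. Likewise, cytomegalovirus can bind cells normally on ice despite an inhibitor that reduces the particles retained at body temperature, possibly because the cold assay sees only the first loose tethering.

Cups are her preliminary contact, and retained dextran is the outcome. Cup number depends on how often cups start and how long they last, whereas vesicle production depends on how many close. A quarter of the target from a quarter of the animals is just what unchanged uptake predicts, so she would be wrong to assume a faulty drug stock.

In intact Hydra, this treatment markedly raises cups without detectably raising filled macropinosomes. She should first restore the animal number to 240 divided by control vesicles per animal, for the same imaged area. To investigate the gap, she should film actin and dextran together, often enough to resolve a cup's roughly two-minute life, and score the fraction leaving a filled vesicle. Stalled or abortive cups are only a possible explanation. Because pHrodo brightens in acid, she should also try a pH-insensitive dextran, which should reveal any vesicles hidden by poor acidification.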